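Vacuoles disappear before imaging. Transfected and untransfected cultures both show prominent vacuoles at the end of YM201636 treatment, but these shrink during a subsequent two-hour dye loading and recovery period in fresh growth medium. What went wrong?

Most likely you washed out the drug. YM201636 inhibits PIKfyve reversibly, so PI(3,5)P2 recovers in fresh medium, and two hours is long enough for vacuoles to shrink substantially. Seeing it in both cultures fits that explanation.

There are three good ways to rearrange the protocol:

- My first choice is to load the dye and allow recovery first, then add YM201636 and image in its presence. This suits dextrans and other well-retained labels, and avoids the drug altering their delivery.
- If loading must come afterwards, keep your working concentration of inhibitor, typically around 800 nM, in the loading, wash, recovery and imaging media. Count those two hours as treatment and match DMSO in the controls.
- For a quick stain such as LysoTracker, add about 50 nM directly to the drug medium for the last 15 to 30 minutes and skip recovery. Large vacuoles can stain unevenly, so count them in phase too.

To confirm the cause, take two treated wells through loading and recovery, one with inhibitor throughout and one without, photographing both before and after. If vacuoles shrink even with drug present, run a no-dye well to check whether the dye or loading buffer is responsible. Keep the time from drug addition to imaging the same for every dish, staggering additions if necessary.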